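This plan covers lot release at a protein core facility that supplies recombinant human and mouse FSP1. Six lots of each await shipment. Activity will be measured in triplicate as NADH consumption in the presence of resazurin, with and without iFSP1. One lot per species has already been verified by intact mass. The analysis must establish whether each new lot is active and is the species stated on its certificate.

The obvious criterion is that mouse lots resist 30 μM iFSP1. That would reject good material, because the compound's human specificity in cells is only about a 40-fold preference with purified enzymes. Expect roughly 30% of mouse activity and 1% of human activity to remain. We will instead titrate both verified lots over 0.01–100 μM, solubility permitting, under release conditions. Species will be assigned at the geometric mean of the fitted IC50 values, provisionally 2 μM. Independent reference runs will set non-overlapping limits, and lots outside them will undergo intact mass analysis.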